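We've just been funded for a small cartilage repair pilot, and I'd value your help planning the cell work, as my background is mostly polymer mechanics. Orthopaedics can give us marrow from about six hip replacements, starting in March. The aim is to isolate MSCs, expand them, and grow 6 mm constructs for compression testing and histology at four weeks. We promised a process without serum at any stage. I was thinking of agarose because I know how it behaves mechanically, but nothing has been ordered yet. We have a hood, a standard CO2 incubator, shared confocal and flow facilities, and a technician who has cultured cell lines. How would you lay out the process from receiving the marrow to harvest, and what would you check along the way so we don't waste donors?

Agarose is sensible. Before March, confirm ethics approval and rehearse everything with purchased MSCs expanded serum-free.

Collect heparinised marrow and plate Ficoll-separated mononuclear cells that day at 150,000/cm². Use commercial serum-free medium validated for isolation, such as SPE-IV, with its attachment coating. Platelet lysate (5%) is more forgiving, if your promise allows it. Passage with TrypLE and bank serum-free at P1.

At P2 or P3, cast 2 mm thick discs in 2% low-gelling agarose at 30 million cells/mL (1.7 million each, plus casting waste). Feed 3 mL three times weekly with high-glucose DMEM, ITS+, proline, dexamethasone, ascorbate-2-phosphate and fresh TGF-β3 (10 ng/mL). Include 5% SPE-IV throughout, because marrow MSCs expanded serum-free can otherwise die in agarose, even when their pellets thrive. The best dose is uncertain, especially with other expansion media, so rehearse with 0, 5 and 10%, checking survival and differentiation.

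Before casting, check each donor's growth, mycoplasma status, flow markers and, above all, GAG in 21-day pellets. Check viability in undigested constructs on days 1 and 10. At four weeks, compress six per donor against cell-free blanks and stain three for GAG and collagen II.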